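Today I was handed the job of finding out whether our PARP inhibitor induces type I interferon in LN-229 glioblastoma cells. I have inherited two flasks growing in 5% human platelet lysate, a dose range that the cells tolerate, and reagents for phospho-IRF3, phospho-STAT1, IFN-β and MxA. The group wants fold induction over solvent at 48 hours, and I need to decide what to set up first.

I must first move cells into heparin-free 10% fetal bovine serum (FBS), keeping one flask in lysate for comparison. Lysate can itself stimulate all four of my readouts, so matching the solvent could leave me dividing by an activated control. Halving it to 2.5% would not reliably stop the signalling. After two or three passages, I will measure both cultures untreated and express everything relative to FBS. The evidence comes from just one line, so I need to see how mine behaves. I will dose in FBS once that baseline is low and steady.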